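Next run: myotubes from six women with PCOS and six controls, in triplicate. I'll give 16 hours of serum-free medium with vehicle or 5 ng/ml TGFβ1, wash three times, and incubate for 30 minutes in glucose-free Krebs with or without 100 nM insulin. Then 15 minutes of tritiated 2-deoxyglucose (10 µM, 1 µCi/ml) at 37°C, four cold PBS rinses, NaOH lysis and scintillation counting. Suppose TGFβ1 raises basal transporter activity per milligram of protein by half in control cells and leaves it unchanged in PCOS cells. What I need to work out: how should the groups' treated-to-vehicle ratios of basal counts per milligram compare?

The treated-to-vehicle ratio should be close to 1.5 in control myotubes, probably slightly below it, and about 1.0 in PCOS myotubes.

At 10 µM, deoxyglucose is far below the transporters' millimolar Km, and the Krebs contains no competing glucose. Tracer that enters is phosphorylated and trapped, so counts over 15 minutes should be approximately proportional to transporter activity. Dividing by protein accounts for differences in the amount of cell material.

Could entry by non-specific diffusion hide the difference? It would have to supply most of the counts. Deoxyglucose is very polar and crosses intact lipid membranes poorly, while four cold rinses remove nearly all extracellular tracer. As a rough allowance, if 10 to 20% of vehicle counts were independent of transporters, a 50% rise in the remainder would give a ratio of 1.40 to 1.45. The PCOS ratio would stay at 1.0, since neither component changes. Background of that size trims the control response slightly and leaves the contrast clear.

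For the analysis, use the wells without insulin, average each triplicate, and divide each woman's TGFβ1 value by her own vehicle value. Compare the log ratios directly between groups, with six donors per group as the replicates. Donor variation will determine how precisely the difference is estimated, but the expected pattern is a rise of roughly 40 to 50% in controls and no change in PCOS.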